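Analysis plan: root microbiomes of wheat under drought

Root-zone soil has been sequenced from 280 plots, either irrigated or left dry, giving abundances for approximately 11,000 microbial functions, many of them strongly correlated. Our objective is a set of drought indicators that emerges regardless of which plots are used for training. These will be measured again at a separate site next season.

In each of ten training splits, we will average Gini importance over 20 random forests, retain functions above the ranked curve's knee, and repeat on survivors for at most five rounds. Indicators must survive in every split. Gini is our default because less consistent SHAP selections can empty this intersection without lowering accuracy. As support for this preference is mixed, we will compare both metrics' selection frequencies on shared splits. Should the round with the highest median AUC yield very few indicators, we will examine preceding rounds, since easily distinguished treatments let pruning remove informative functions unnoticed.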